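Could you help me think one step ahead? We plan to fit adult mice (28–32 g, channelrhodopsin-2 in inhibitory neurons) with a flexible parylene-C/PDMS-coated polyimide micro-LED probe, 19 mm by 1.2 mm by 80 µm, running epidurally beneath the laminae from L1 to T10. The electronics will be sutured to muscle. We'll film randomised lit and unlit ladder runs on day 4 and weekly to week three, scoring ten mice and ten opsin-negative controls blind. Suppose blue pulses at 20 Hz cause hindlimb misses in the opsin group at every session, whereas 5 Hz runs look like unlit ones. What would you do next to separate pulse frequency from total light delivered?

I start with the current, which becomes light and heat. At fixed pulse width, 20 Hz delivers four times as much of both. Heat or visible glow could disturb stepping, but either should also affect the opsin-negative mice.

The light then crosses the dura into a cord that the probe might compress. However, 80 µm is small beside a canal roughly 1.5–2 mm deep, and the strip is flexible. Damage sufficient to explain the misses should show in unlit runs or controls, and would hardly switch on with illumination at every session.

Some photons scatter or are absorbed in white matter, and the remainder can open channelrhodopsin. Here equal light stops meaning equal spikes, because long pulses desensitise the channel or evoke extra spikes, while dim pulses miss deeper cells. I would therefore match dose using width, keeping peak intensity fixed.

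My next experiment would cross frequency with duty cycle in the same mice. If the original pulses were 10 ms, I would compare 20 Hz at 10 ms with 5 Hz at 40 ms, and 20 Hz at 2.5 ms with 5 Hz at 10 ms, over equal train durations. I would confirm output with a photodiode and check electrophysiologically that the shortest pulses still recruit neurons. Misses at both 20 Hz settings alone would implicate frequency, whereas misses at both high-dose settings alone would implicate total light. Misses only at the original setting would suggest that both matter.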